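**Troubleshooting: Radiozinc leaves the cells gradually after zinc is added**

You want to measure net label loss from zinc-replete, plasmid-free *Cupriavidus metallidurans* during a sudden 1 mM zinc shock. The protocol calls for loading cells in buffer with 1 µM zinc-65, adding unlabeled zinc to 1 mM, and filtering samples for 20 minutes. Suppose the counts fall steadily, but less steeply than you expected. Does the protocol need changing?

**When the dose is a problem.** Unlabeled zinc can mislead when it is added only as a chase, to reveal how well a strain exports. In buffer, zinc-replete cells of this strain show roughly 40% slower initial net efflux with 1 mM than with 0.1 mM. For a routine efflux baseline, you would therefore use 0.1 mM.

**What applies here.** Your question is what happens during a 1 mM shock. That concentration is the condition under study, and any slowing it produces is part of the answer. Lowering it would measure the response to a different exposure. A gradual decline is also consistent with how the strain behaves, since it continues to lose label at this dose.

**Action.** Divide the background-corrected counts at each time by those at the moment of addition, and fit the initial slope. Describe the result as net label loss, because a slower fall in counts does not by itself mean that less zinc is exported in total. Keep the shock at 1 mM and run the protocol as written.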